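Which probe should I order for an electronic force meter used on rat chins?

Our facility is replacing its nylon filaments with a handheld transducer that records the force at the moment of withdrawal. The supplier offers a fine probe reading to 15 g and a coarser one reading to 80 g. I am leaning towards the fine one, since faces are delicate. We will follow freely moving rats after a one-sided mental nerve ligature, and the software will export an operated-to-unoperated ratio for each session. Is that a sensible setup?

Choose the wider range, because of how you will have to reach the chin. A free rat turns to inspect a probe unless it is busy. Allow about 12 days to teach it to stand on its hind legs and nibble biscuit from your fingers without pausing, taking the biscuit away if it grabs. Then press on one side of the exposed chin and accept only a flinch or quick retreat.

A feeding rat tolerates considerable force. Filament thresholds typically average 16–32 g, so you need capacity to at least 40 g, and the fine probe would often saturate. Those figures come from a single laboratory, and a rigid tip may give different values. Run three baseline sessions to establish your own range.

Export the raw forces too. The unoperated side can become about half as sensitive within three weeks, which halves your ratio even if the operated side never changes. Plot each side against its preoperative values and against sham animals, with hunger and rewards held constant, before interpreting any ratio.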